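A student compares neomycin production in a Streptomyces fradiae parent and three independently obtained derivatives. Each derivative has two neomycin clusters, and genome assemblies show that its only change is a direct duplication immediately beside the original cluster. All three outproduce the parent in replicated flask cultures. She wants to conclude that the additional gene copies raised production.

1. When could location undermine such a conclusion?

It could when the added cluster sits elsewhere, where one copy might equal two. Results are inconsistent across labs, so check such strains against a single relocated copy with the native cluster deleted.

2. Does she need that control?

She does not, because her duplication lies at the native locus and leaves the chromosomal context essentially unchanged.

3. How should she proceed?

She should compare the derivatives' titer distributions with the parent's and report the increase, with its uncertainty, as evidence for gene dosage.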